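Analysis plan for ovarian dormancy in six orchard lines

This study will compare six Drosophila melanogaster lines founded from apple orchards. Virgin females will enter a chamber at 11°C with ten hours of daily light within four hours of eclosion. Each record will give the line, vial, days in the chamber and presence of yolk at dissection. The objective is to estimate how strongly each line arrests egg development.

These records arise from different females sampled as arrest develops and then fades. Yolk is expected in roughly half at weeks 1–2, in the fewest near week 3, and in about half by weeks 6–9 despite continued cold. Pooling dates or fitting a steady decline would hide that window. We will therefore estimate the fraction with any chamber at stage 8 or beyond separately at weeks 0, 1, 2, 3, 4, 6 and 9, using four vials of ten per line and date. Because the expected timing needs local confirmation, we will report each line's own minimum and rebound.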